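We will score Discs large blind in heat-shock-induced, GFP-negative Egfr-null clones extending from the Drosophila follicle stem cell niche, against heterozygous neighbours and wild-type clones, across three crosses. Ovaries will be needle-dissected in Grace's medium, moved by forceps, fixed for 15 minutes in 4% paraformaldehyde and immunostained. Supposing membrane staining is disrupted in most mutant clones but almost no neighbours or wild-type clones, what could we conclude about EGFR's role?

Because you identify clones by an absence of signal, I first wondered whether handling could create them. Needles and forceps can tear follicle cells, letting soluble GFP escape and stripping Discs large from the cortex. Ring canals can spread that leakage among sister cells, so a wound can look remarkably like a clone with a polarity defect.

Your wild-type clone ovaries meet the same instruments, though, and false clones would appear there too. Almost none of their GFP-negative patches show disruption, so damage could explain most mutant patches only if real mutant clones were very scarce. Egfr-null stem cells may well be lost from the niche, so compare disrupted patches per ovariole as well as per clone. Still, injury is unlikely to repeatedly trace a lineage from the niche in just one genotype.

The remaining steps offer little alternative. Heat shock stresses cells as well as inducing Flp, and waiting in Grace's medium can alter signalling, but neighbours and control clones share both exposures. Fifteen minutes in paraformaldehyde is ordinary for this tissue. Fixation can dim GFP, detergent can extract poorly fixed protein, antibodies can penetrate unevenly, and tube walls or coverslips can scrape or flatten ovarioles, but none should follow mutant clone boundaries while sparing wild-type ones. The well-stained adjacent cells show that the processing worked locally.

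You could therefore conclude that EGFR is required cell-autonomously for normal membrane localisation of Discs large in the follicle stem cell lineage, supporting a role in epithelial polarity. As usual, that assumes Egfr is the relevant lesion on the homozygous arm, which rescue or a second allele would confirm. The result would not tell you whether EGFR acts directly on Discs large, or whether it establishes polarity, maintains it, or specifies the cell state on which polarity depends.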